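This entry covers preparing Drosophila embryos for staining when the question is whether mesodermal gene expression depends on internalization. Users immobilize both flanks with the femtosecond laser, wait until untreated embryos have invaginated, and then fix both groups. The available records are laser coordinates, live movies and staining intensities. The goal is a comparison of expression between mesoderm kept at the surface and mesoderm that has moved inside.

1. Focus at the interface of the epithelium and vitelline membrane. This matters most, because it gives attachment throughout invagination. The tempting target, cytoplasm 2–5 μm lower, holds only temporarily and can put internalized mesoderm into your "blocked" group.
2. Lay one ventrolateral row per side along the anterior–posterior axis, refocusing as you go. The egg curves, so a constant focal plane leaves the interface.
3. Begin at 1,030 nm and 50 MHz, with 40 ms exposures and about 200 mW at the filled back aperture of a 1.1 NA water objective. Bonding uses less power and longer exposure than cutting.
4. Film until fixation. Early stillness proves little, because the flanks only start their main shift about six minutes after ventral cells lose 20% of their apical area.
5. Inspect a kymograph across each row. Failure rates are unmeasured, and even well-placed anchors can tear away.
6. Score expression as "blocked" only where both rows held and the mesoderm stayed outside, since one release can allow delayed invagination. If rows keep releasing, correct depth before anything else.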